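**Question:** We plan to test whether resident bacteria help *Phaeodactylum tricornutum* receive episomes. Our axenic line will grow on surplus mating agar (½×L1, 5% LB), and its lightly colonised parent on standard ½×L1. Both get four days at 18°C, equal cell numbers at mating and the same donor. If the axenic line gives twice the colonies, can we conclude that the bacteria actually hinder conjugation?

**Best answer:** Your groups also differ in what they are fed beforehand, and a common assay won't erase that. Cancer cells kept in reduced serum, for example, can fail to form colonies even after full serum is restored, for reasons still unknown.

Your parent culture is the one on the leaner diet, so its bacteria could be blamed for a deficit caused by its plates.

Growing this diatom with 5% LB roughly doubles both its harvest and its exconjugants per cell, enough to account for your supposed result. That holds for lightly colonised cultures, so you needn't withhold LB from the parent. Grow both on ½×L1 with 5% LB, check microscopically that the parent's bacteria remain sparse, and compare replicate matings at 5 × 10⁸ cells/mL.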